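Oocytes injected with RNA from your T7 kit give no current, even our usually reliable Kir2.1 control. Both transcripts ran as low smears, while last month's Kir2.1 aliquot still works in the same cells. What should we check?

The new RNA is most likely degraded. Two low smears, with the old Kir2.1 working in the same cells, put the problem in RNA preparation, and RNase is the first suspect. Common sources are RNase A carried over from minipreps, followed by water, cleanup reagents or a contaminated kit component. Incomplete transcription from salty template or failing reagents comes next.

The quickest test is to transcribe the kit's control template alongside your linearized Kir2.1, using fresh nuclease-free water and tubes. Sample each before DNase treatment and after cleanup. Heat the samples in formamide loading buffer at 70 °C for five to ten minutes and run them beside a little of last month's RNA, ideally on a denaturing gel. If that good aliquot also smears, clean the tank and replace the buffers before interpreting anything.

If only Kir2.1 is bad from the start, repurify the template. Treat it with 100 to 200 µg/mL proteinase K and 0.5% SDS for 30 minutes at 50 °C, extract with phenol/chloroform, ethanol precipitate and wash with 70% ethanol. Confirm that it runs as one band of the expected size, and use about 1 µg per 20 µL reaction.

If both transcripts start intact and smear later, replace the DNase, cleanup reagents and elution water. If both are bad from the start, suspect the kit reagents and repeat with an unopened kit or another lot. Send technical support the lot number, storage history and gel image to request a replacement. Make sure the buffer is fully dissolved and assemble reactions at room temperature, since spermidine can precipitate DNA on ice.

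Before injecting again, look for a sharp band of the right size and confirm that the reaction includes cap analog, which not every T7 kit supplies. Absorbance alone won't reveal degradation. Discard the smeared preparations, store new RNA in single-use aliquots at −80 °C, and inject a few cells with the old Kir2.1 as your benchmark.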